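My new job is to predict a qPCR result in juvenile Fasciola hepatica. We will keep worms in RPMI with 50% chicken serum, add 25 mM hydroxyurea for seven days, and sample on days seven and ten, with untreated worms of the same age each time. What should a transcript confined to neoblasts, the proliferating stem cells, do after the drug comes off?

Developmental drift would be most people's objection, but the age-matched worms account for it. What bothers me is that the answer depends on cells working normally after days of heavy treatment. Harm mounts with exposure, and can persist once the agent is gone. I remember a protein fragment that suits brief experiments on rat sensory neurons but kills some during long recordings, possibly by accumulating, so death gets scored as blocked axon growth. If my neoblasts are similarly incapacitated, predicting recovery would make a correct result look like a failed marker.

I therefore predict low expression on both days, inferring that from cell counts. This regimen can't be counted on to reverse. By day ten the worms are growing, but nuclei carrying the DNA label EdU remain near the end-of-treatment level, roughly a seventh of untreated. Whether the cells die is unproven. I'll run nanos and argonaute alongside, and give separate worms a final 24-hour EdU pulse. Rebound becomes a requirement only if a milder dose demonstrably restores proliferation.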